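Counting malaria cysts in mosquito guts, you might assume that every carrier will become infectious. At high temperatures, however, many infections never reach the salivary glands, possibly because the cysts are cleared or fail to burst.

Likewise, fly larvae with broadly weakened hormone synthesis can moult once on extra cholesterol, probably through residual enzyme activity. They seem cured, but remain small and stall. In both cases, an encouraging sign leaves a further requirement untested.

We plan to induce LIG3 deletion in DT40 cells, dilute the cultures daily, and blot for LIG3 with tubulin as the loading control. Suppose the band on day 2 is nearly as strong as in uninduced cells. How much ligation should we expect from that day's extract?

Predicting performance from presence risks an overestimate, because being detectable is only part of working.

| Case | Sign | Real outcome |
|---|---|---|
| Mosquito | Gut cysts | Infected glands |
| Larva | One moult | Full development |
| DT40 | LIG3 band | DNA ligation |

The culture looks undepleted, yet may retain only about a fifth of its nick ligation. The reason is unknown, and findings vary between labs, so verify it locally.

**What to do:** Time depletion by daily plasmid end joining in whole-cell extracts. This chiefly measures LIG3, despite the repair roles of LIG1 and LIG4 inside cells. Score apoptosis alongside it. Work after activity collapses, on days 2 to 3, and before death begins, around day 4, without waiting for a blank lane.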